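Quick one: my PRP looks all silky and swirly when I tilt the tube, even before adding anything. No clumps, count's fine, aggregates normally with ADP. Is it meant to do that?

Yes, it's meant to do that, and it's a good sign. Resting platelets are flat discs that line up with the flow as you tilt the tube, so they scatter light in shifting, silky bands. It's called swirling, and blood banks use it as a quick quality check on platelet concentrates. With no clumps, a good count and a normal ADP response, your PRP is fine to use.

When platelets are activated or chilled, they turn into spiky spheres and the shimmer gives way to a flat cloudiness. You can see the same thing on the aggregometer, where the fine oscillations in the stirred baseline narrow as the platelets change shape just after you add ADP.

To keep your preps looking like this one:

1. Store the PRP at room temperature, never on ice or in the fridge, and warm each aliquot to 37°C for a few minutes just before testing.
2. Keep it in a capped plastic tube with little headspace, because losing carbon dioxide raises the pH and alters responses.
3. Mix by gentle inversion and pipette slowly, as rough handling activates platelets.
4. Let it rest for about 15 minutes after spinning, and finish within about four hours of the draw.

It's worth tilting each prep against a lamp before you start. If one ever lacks the swirl, look for clumps and check its ADP response before spending reagents on it.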